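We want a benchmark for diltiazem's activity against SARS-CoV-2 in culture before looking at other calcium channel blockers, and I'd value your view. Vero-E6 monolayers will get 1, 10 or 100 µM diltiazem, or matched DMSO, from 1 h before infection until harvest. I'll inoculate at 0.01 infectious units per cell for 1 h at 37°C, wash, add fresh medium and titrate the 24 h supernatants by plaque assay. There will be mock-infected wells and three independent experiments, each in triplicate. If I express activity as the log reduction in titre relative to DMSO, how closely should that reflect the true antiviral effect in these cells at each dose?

Let's imagine that the benchmark turned out wrong, although the DMSO titres were consistent and the mock wells looked healthy. What could we have missed?

One candidate is that treated cells stayed attached but were too unwell to make virus, which looking at a monolayer would not reveal. At 1 and 10 µM, that is unlikely. At 100 µM we have less margin, since diltiazem is a lipophilic weak base that accumulates in lysosomes, but substantial killing of confluent cells within a day would more likely need a few hundred micromolar, as a rough estimate. If yield follows cell number, losing 20% of the cells costs only 0.1 log, and losing half costs 0.3. To fake one or two logs, we would need to lose 90% to 99% of productive capacity. A parallel ATP viability reading in drug-treated, uninfected wells would check for that degree of harm.

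The other candidate is drug travelling with the supernatant into the plaque assay, which the DMSO control cannot reveal either. However, we will usually count plaques at dilutions of a hundredfold or more, so even the top dose becomes 1 µM or less, and is diluted again by the overlay. Carryover would matter only if we were counting nearly undiluted samples, and by then the real reduction would already be large.

So we should expect the log reduction to track the true antiviral effect closely at 1 and 10 µM, including a possible result near zero, and to be a good measure at 100 µM too, with perhaps a few tenths of a log of overstatement. With drug replaced after the wash as planned, we have a sound benchmark for inhibition of 24-hour, multicycle virus yield in Vero-E6.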